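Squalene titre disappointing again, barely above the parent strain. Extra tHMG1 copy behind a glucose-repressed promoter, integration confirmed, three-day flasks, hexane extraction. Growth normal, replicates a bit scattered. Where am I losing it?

My first suspect is the extraction. Squalene sits in intracellular lipid droplets, and hexane penetrates wet, intact yeast poorly, which would give both low and scattered values. Unless you already break the cells thoroughly, test this before changing the strain.

Split one culture into equal pellets and extract half your usual way. Bead-beat the others in methanol or acetone before partitioning into hexane, or saponify in 10% KOH in about 75% ethanol at 80 °C for an hour, then cool, add water and extract three times with hexane. Treat the parent likewise. Add an internal standard such as squalane or cholestane for GC at the start, and dry gently under nitrogen away from light, as squalene oxidises. Good spike recovery only rules out handling losses, so it does not prove that the cells opened.

Next comes weak induction. Measure glucose at 24, 48 and 72 hours, since cultures in minimal medium can stall with sugar left and never derepress. Use 2% glucose or less in YPD or buffered medium, with baffled flasks filled to a tenth of their volume. If it is a GAL promoter, glucose exhaustion is not enough, and you need galactose or a gal80 deletion. If it is ADH2, it can stay weak after glucose runs out in minimal medium, even when buffered, despite being strong in ethanol-grown cells. Compare with YPD, and if you need minimal medium, try SSA1 or HXT7, which rise as glucose falls. Once glucose has gone, check expression by RT-qPCR, using primers specific to your cassette so that native HMG1 does not count. If the transcript is there, confirm by sequencing that the truncated gene has an in-frame start codon.

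The third possibility is that squalene is being made and then converted to sterols. Measure it per gram dry weight at those same time points, along with ergosterol in saponified samples. An early peak calls for an earlier harvest or an ethanol feed. Raised sterols call for restricting Erg1, which you can test with roughly 1 to 30 mg/L terbinafine, then make permanent with a weaker ERG1 promoter.

If recovery is good and the titre stays flat, put tHMG1 behind TDH3 or TEF1, which usually raises squalene substantially.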